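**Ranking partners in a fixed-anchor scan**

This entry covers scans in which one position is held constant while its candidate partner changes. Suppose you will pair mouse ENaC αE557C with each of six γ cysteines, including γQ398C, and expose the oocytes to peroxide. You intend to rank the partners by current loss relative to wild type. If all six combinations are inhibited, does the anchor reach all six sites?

Every combination contains αE557C. In oocytes, that substitution alone makes peroxide substantially more inhibitory, and the loss persists in DTT. The whole scan can therefore look positive without any partner forming a bond.

**Controls:** Include the anchor alone and each γ cysteine alone, as well as wild type and the pairs. Take them all through the same oxidation and reduction steps. Since the anchor is already known to respond to peroxide, move the entire scan to copper.

**Procedure:** Clamp fresh oocytes at −100 mV until the current is steady. Give 1 µM copper sulfate for 40 seconds, wash, apply 10 mM DTT for 1 minute, and end with 10 µM amiloride. Compare after/before ratios of amiloride-sensitive current.

**Expected response:** The γQ398C pair loses about half its current and recovers in DTT, while its controls are largely spared. For the other five partners, the pulse is a starting condition.

**Action:** Use the γQ398C pair as your positive control, and shortlist only partners whose copper response depends on both cysteines, withstands washing and is undone by DTT.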